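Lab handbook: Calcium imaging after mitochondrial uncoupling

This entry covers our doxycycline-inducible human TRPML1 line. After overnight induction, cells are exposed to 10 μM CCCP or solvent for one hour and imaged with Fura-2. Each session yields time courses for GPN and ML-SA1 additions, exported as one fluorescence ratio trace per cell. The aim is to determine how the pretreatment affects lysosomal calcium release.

1. Assign each probe its own sister coverslip, so that one cannot empty the store before the other. Use calcium-free solution containing 1 mM EGTA to exclude influx.
2. Titrate ML-SA1 to a submaximal response, because saturation can conceal enhancement.
3. Express each baseline-subtracted peak as treated over solvent. Keep the probes separate, since GPN approximates content while ML-SA1 also reflects gating.
4. Expect GPN to fall and ML-SA1 to rise, even after full induction. Predicting both from store size misses the lasting effect of ROS on TRPML1. More frequent opening costs some stored calcium but can more than compensate during stimulation. Record this pattern as probable tonic activation.
5. Record two decreases as probable depletion, leaving sensitization unresolved, because a nearly empty store can mask it. An isolated ML-SA1 decrease suggests channel loss or inhibition.
6. Seek increased basal current by whole-endolysosome patch clamp before claiming a mechanism. The pipette controls the lumen, whereas imaging only implies a leak and GPN signals may include ER calcium.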